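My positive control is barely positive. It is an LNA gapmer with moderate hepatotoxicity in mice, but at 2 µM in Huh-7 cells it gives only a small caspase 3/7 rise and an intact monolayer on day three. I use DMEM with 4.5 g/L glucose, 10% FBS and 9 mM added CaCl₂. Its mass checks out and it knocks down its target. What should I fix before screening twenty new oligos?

The likeliest culprit is the glucose. Your knockdown shows that delivery works, but Huh-7 cells can draw enough ATP from glycolysis to tolerate injured mitochondria. A slight caspase rise with little death fits that explanation.

Buy glucose-free DMEM and supplement it with 10 mM galactose, keeping your 10% serum and 9 mM calcium addition. Merely dropping to 1 g/L glucose is no substitute. Once the cells have to respire, your control may give much clearer killing and caspase activation.

Run it and a gapmer that mice tolerate across concentrations reaching 2–3 µM, in both the old and new media. Try two to five days of exposure, expecting cell loss by about the third. Scale each background-corrected reading to its own medium's no-oligo wells, since the sugar affects growth.

Begin the screen when untreated galactose cells stay healthy and the two controls are clearly apart, and base your hit threshold on that gap. This has not been broadly validated across gapmers, so include any others for which you have animal data.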